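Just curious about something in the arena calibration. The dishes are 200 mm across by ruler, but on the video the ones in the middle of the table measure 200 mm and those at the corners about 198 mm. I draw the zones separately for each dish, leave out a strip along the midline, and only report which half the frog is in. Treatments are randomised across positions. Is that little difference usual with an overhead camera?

Yes, that's usual, and it won't matter for what you're measuring. A difference of 2 mm in 200 is only 1%. The likeliest reason is slight barrel distortion from the lens, which makes things near the edges of the frame look a little smaller than those in the middle.

Your design already takes care of it. Because you draw the zones on each dish's own image, they shrink along with the dish, and half is still half. Any leftover error in the midline should be a fraction of a millimetre, which is tiny beside a frog and falls within the strip you exclude. Randomising positions also keeps it from lining up with treatment. Even if you later wanted distance moved or speed, an error of about 1% would rarely matter, and you could remove most of it by scaling each dish to its own 200 mm diameter.

There's no need to correct the lens or redo any recordings, so carry on as you are.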